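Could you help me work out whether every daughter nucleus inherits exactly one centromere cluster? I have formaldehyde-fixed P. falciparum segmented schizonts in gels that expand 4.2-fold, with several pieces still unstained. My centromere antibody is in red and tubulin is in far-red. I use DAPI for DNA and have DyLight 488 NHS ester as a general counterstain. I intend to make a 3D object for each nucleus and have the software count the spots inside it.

A quick DAPI threshold could fuse neighbours and report false nuclei with two clusters. To separate them, put your ester, at 10 µg/mL, in PBS containing 3% bovine serum albumin (BSA). With BSA in the staining solution, it traces the host membrane, parasite membrane and nuclear envelope, whereas PBS alone brings out dense structures such as rhoptries. Segment DAPI minus the ester channel, check for merged, split or eroded nuclei, and only then assign spots. Support for this is limited, so first confirm the rims against a piece stained without BSA.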